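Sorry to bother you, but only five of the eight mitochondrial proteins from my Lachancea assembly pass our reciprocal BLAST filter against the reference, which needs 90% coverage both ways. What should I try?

I'd check the gene models of the three failures before loosening the filter. Mitochondrial proteins are mostly well conserved within Lachancea, so low coverage usually means a truncated, extended or misjoined prediction. Compare each protein's length with its reference and look at where the alignment starts and stops.

If cox1 and cob are among them, introns are the likeliest cause. Intron content varies between strains, and a simple ORF finder returns single exons or exons fused to intronic ORFs. Reannotate with MFannot as below, then check the boundaries by running tblastn with the reference proteins against your assembly, using -db_gencode 3. Very short exons may need placing by hand.

If a protein overhangs at the N-terminus, look for an ATA start ahead of the conserved ATG. MFannot accepts these under table 3, and even ten extra residues would fail atp8 or atp9. Run it with table 4 (-g 4) for coordinates only, then translate the joined exons yourself.

Confirm too that you translated with table 3, which takes only a moment. The standard code reads TGA as a stop, so proteins ending where the reference has tryptophan give this away. If so, retranslate all eight, since even those that passed will contain wrong residues.

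If the lengths are right but coverage is low, suspect the search. Var1 is asparagine rich and variable in length, so it can fail while being correct. Rerun blastp with -seg no and -comp_based_stats 0, and calculate coverage across all nonoverlapping aligned segments for each pair, rather than just the best one.

If tblastn shows a frame change within an exon, or a gene running off a contig end, look at the assembly. Map the reads back and polish any homopolymer indels, particularly with nanopore data. A gene split across the ends of a circular contig only needs the sequence rotating. For one that is missing entirely, search all your contigs, including any discarded as short or unusually high in coverage.

Should an intact protein still fall short, try a second Lachancea reference, as the first may be misannotated. I'd then accept it on a reciprocal best hit and a convincing full-length alignment, and record the exception.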